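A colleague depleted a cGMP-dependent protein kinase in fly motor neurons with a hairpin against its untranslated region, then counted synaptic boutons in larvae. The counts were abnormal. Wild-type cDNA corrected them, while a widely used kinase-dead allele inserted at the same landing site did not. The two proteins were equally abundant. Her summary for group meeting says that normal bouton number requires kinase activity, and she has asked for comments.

The data show that this allele does not rescue, but they leave the need for kinase activity open. Wide use and good expression do not establish that a mutant keeps its normal shape and partners. A kinase serving purely as a scaffold could give the same result if the substitution spoiled a binding surface.

The most useful addition is a kinase that has an untouched active site but cannot be turned on. She should change one residue that directly contacts cGMP in the regulatory region, and confirm that activation is lost, since there are two cGMP sites. A second active-site allele would add less because it might share the first one's defect. She should also include the complete regulatory region without the kinase domain.

With expression matched, she can tabulate activity against bouton rescue. Any inactive variant that corrects the counts argues against her conclusion, provided a sensitive assay finds no residual phosphorylation. Fragment rescue in null neurons would be stronger still. Uniform failure would support her view without proving it. Any claim that the original allele loses a partner needs co-immunoprecipitation.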